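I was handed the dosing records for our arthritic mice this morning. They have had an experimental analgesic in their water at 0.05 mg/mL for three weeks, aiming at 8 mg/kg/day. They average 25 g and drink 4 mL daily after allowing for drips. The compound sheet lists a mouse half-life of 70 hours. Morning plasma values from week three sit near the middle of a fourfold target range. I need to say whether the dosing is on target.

These levels come from mice drinking mostly at night and clearing drug through the day. That would worry me with something like meloxicam, whose 2.3-hour half-life leaves about 3% after twelve hours without drinking, however good the daily total looks. Our compound's half-life is 70 hours, so 0.5^(12 ÷ 70), or about 89%, remains even if they drink nothing until dark. A mid-range morning level will still be in range that evening.

The ordinary calculation will do, then. I get 0.05 × 4 ÷ 0.025 = 8 mg/kg/day, and I will report that dosing is on target.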